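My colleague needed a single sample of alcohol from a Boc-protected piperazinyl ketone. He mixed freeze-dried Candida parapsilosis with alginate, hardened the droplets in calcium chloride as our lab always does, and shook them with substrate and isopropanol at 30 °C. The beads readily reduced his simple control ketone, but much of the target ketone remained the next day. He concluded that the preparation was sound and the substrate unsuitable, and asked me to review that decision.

Rejecting the substrate is premature, because he has tried only one gelling ion. His control shows that the beads are active, but easy ketones level off at similar conversions in calcium and zinc gels. With a slow ketone, fresh zinc beads can get substantially further.

He should remake the beads in chilled 2% w/v zinc chloride, with a calcium batch from the same slurry for reference. Each needs a 12-hour cure and three rinses in 50 mM Tris at pH 7.5. Holding bead size, biomass and substrate concentration constant, he should measure the target reduction at 2, 4, 8 and 24 hours, then determine enantiomeric excess.

Fear of poisoning the yeast is a poor reason to skip this. Its reductase can recycle NADH directly from isopropanol, so living cells may be unnecessary. Nitrogen-bearing substrates can benefit too. The practical penalty is that zinc beads lose most of their activity within about half a dozen uses, whereas he needs one. Since experience extends to few compounds, his own paired run should settle the decision.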